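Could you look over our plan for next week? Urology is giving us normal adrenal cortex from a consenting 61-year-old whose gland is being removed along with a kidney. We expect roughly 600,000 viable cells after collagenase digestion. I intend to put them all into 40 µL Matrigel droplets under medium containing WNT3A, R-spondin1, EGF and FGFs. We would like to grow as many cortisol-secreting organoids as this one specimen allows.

Keep those factors, but grow the cells floating. Adult cortical cells form organoids by joining their neighbours, and droplets probably hold them apart. You would risk adherent growth and losing most when you split.

Coat a 24-well plate with 1.6% Pluronic F-127 in PBS for two hours at room temperature, then rinse twice with PBS. Distribute your cells across twenty wells in matrix-free medium. Feed every three days, retaining the aggregates, and harvest by passage three, after which growth slows. This advice rests on limited experience, so you could embed a spare aliquot and compare yields after splitting.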